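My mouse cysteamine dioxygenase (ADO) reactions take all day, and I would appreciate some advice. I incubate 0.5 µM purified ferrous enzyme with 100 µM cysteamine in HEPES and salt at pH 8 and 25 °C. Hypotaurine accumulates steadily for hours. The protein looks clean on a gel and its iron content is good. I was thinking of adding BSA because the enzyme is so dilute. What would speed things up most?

Make the reaction 55% glycerol and skip the BSA. Albumin inhibits this enzyme, as do sucrose and PEG-200. Glycerol specifically activates it, probably by encouraging cysteamine to grip the iron with both sulfur and nitrogen. You need a lot, so a customary 5% will barely help.

For each milliliter, use 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl, with water and reactants making up the balance. Allow for glycerol in your protein stock. Mix well, equilibrate with air at 25 °C, and add enzyme followed by fresh cysteamine. Keep aerating gently, because oxygen enters this mixture slowly.

Far below KM, the substrate half-life is 0.693/((kcat/KM)[E]). A roughly sevenfold rise in kcat/KM should shorten yours from around five hours to around 45 minutes.

That estimate rests on little evidence, so check initial hypotaurine formation at 0, 40 and 55%, using enzyme-free blanks and standards in matching glycerol. Then adopt the best level for every run.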